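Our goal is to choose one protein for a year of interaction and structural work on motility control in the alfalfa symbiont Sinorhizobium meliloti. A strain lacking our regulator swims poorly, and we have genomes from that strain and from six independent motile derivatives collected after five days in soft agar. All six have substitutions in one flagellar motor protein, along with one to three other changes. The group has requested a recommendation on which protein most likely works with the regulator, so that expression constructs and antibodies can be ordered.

The recommendation depends on which mutations actually suppress the deletion. Six hits indicate that the motor gene was selected, but soft agar also rewards faster spreading in cells with no defect. Ranking by hit count could commit the year to a protein unrelated to our regulator. Orders will therefore wait for the following analysis.

First, we will take independent wild-type colonies through five days in soft agar with the original medium, temperature and lighting. We will purify their edges exactly as before, regardless of appearance, and sequence two isolates and their unselected parent. This comparison has the greatest bearing on the choice, and stock wild type cannot substitute for it.

Second, we will call variants, including large deletions, against each isolate's own parent. Genes altered in both backgrounds will be classed as probable assay adaptations, even when different residues are affected.

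Third, we will assign all remaining changes to operons and pathways. Priority will go to a pathway affected across independent derivatives in a direction expected to offset loss of the regulator. No gene will be dropped merely for appearing once.

Fourth, if neither control has a motor mutation, we will sequence that gene in six more independent wild-type edge isolates. The probability of missing it is (1 − f)^n, for a per-lineage frequency f and n controls. At f = 0.5, moving from two controls to eight lowers this from 1/4 to 1/256.

Fifth, we will test whether the derivatives reverse the underlying defect, beginning with flagellin levels. We will build the leading pathway allele, the motor allele and their combination into the unselected mutant, and the motor allele into wild type. Spreading will be scored before new escapers emerge. These tests are necessary because evidence for the approach is sparse and a shared mutation could still assist rescue.

We will recommend a protein whose rebuilt allele corrects the defect. If the motor allele only increases spreading generally, that protein will not be chosen. Any earlier shortlist will be labeled provisional.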